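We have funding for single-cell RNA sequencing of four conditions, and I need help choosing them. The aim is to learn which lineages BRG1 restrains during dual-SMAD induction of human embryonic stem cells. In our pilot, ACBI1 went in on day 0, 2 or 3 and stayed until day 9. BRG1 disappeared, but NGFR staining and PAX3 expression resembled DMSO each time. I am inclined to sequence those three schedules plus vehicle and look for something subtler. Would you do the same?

Hold the sequencing until you have repeated the pilot with ACBI1 started 24 hours before induction. All your schedules let the cells receive the neural cue with BRG1 intact, so you could pay to sequence cultures that never made the lineage you are seeking. Rapid degradation does not prevent this. Either residual protein acts early or chromatin responds after a delay, and the two have not been told apart.

1. On day −1, add 0.5 µM ACBI1 or matched DMSO in pluripotency medium.
2. On day 0, use spare wells to confirm that BRG1 is lost and OCT4 and NANOG are retained. Seed 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632.
3. Supply fresh compound daily through day 9. This continuous arm is your reference.
4. For onset, begin other arms on days 0, 1, 2 and 3, and treat them all to the end.
5. For duration, begin on day −1 and wash out on day 0, 1, 2 or 3. Check that BRG1 returns within about a day.
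6. On days 6 and 9, run PAX3 and MSX1 qPCR and stain for SOX2, PAX6 and NGFR together. Crest cells are NGFR-positive and lack the other two. They may be only about a tenth of the culture, so PAX6 alone can conceal them.

Then sequence vehicle, continuous treatment, the day 0 start, and the shortest exposure that matches continuous treatment for crest. That will probably be day −1 to day 2 or 3. Choose it by flow cytometry, because dorsal transcripts rise after exposures too brief to give the full crest population.

These timings rest on one line and protocol, so let your new pilot decide. Before attributing any cluster to BRG1, also run SMARCA4 knockdown from 72 hours before induction, since ACBI1 degrades SMARCA2 and PBRM1 as well. Expect similar rather than identical results.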